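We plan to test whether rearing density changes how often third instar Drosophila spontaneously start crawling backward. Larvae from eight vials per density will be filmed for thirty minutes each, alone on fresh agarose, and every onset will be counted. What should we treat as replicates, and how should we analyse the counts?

Collisions could provoke reversals, but your larvae will be alone.

You are waiting for an infrequent, fleeting behaviour, which defeats an experiment when each episode must contain several cycles. Backward bouts rarely pass two waves, so phase measurements use a floss filament tied around the thorax to induce 3–10.

Your bouts will probably be just as short, but an onset counts once whether one wave follows or ten, and their natural scarcity is the very quantity you want. Film the larvae undisturbed as planned. Treat the vial as the independent replicate, keep the larvae that score zero, and fit a count model with density as a fixed effect and vial as a random effect. Report the rate ratio with its confidence interval.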